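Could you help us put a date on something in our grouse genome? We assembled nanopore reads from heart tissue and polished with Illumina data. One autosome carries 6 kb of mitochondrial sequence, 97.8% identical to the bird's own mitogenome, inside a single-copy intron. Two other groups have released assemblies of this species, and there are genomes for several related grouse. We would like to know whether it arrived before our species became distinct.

Start by finding out whether the other two assemblies also give 97.8%. Heart is rich in mitochondria, and their reads may replace an insert's bases during assembly or polishing. A correctly placed copy that is really near 90% could then look four or five times too young. The explanation is unproven, and high identity is often real, so test yours.

1. Use the intron flanks to extract the locus from every genome.
2. Align each copy against the same mitogenome, joined to itself end to end, and compare identities.
3. If yours exceeds the others by several points, reconstruct it from raw nanopore reads that extend into the intron. Leave it undated until the sequence is corroborated.
4. Bracket the arrival. Sharing puts it before a split, while uninterrupted flanks suggest it came afterwards.
5. For an insert under about 10 million years old and above 80% identity, reconstruct the clade's ancestral mitogenome, of age T. Use alignments over 150 bp, without the control region. Where ancestral and modern bases differ, find the fraction f at which the insert is modern. The age is (1 − f) × T.

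Give a range, because estimate and bracket often disagree.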